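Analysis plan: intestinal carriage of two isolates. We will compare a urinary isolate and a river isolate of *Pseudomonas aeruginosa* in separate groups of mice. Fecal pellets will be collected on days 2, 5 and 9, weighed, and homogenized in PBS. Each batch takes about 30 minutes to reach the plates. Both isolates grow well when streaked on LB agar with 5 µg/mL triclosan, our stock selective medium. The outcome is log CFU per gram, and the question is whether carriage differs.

A hasty analysis of triclosan counts could declare one isolate a poor colonizer when both are equally abundant. PBS exposure can leave resistant cells alive but unable to form colonies on LB-triclosan. Fecal counts may fall tenfold or more for one strain and hold for another. Because the loss also seems to depend on plating density, we will apply no correction factor.

Primary counts will therefore come from Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. We will homogenize each pellet in 1 mL, serially transfer 20 µL into 180 µL, and plate several dilutions. CFU/g will equal colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).

The evidence comes from a single laboratory, so we will first process three independent cultures per isolate in PBS and in LB, at our real timing and temperature. Selective counts divided by plain LB counts should be near one. Uninoculated feces must show suppressed background, and counts must fall about tenfold per dilution.

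If VBM is unsuitable, we will keep triclosan and use cool LB for all handling, after validating this in feces.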